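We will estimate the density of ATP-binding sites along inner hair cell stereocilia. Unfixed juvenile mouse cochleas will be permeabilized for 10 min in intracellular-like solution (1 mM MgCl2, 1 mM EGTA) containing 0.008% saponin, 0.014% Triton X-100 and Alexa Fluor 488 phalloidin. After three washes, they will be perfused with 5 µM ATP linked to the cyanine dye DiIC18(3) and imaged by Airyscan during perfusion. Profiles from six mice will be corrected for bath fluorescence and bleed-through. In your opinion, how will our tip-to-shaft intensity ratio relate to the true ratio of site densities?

If I am this probe, I have a charged ATP head and a dye bearing two eighteen-carbon tails. DiIC18(3) is the membrane stain DiI, so those tails will largely decide where I go. In the reservoir I escape water by aggregating or coating the tubing, and my free concentration probably falls below 5 µM.

When I reach the bundle, is there still lipid to enter? Ten minutes in saponin and Triton near its critical micelle concentration should perforate the membranes while leaving much of the bilayer, and the washes have removed the detergent that might have carried me away. Within seconds to minutes I insert, whether or not an ATP-binding protein is nearby. If my head does find a site, it generally lets go fairly quickly, while my tails stay embedded. As perfusion continues, I accumulate along both shaft and tip.

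Could specific binding still dominate? Membrane staining would have to be small beside the site signal, but lipids vastly outnumber those sites, and my anchor hinders access to sites within the actin core. Subtracting bath fluorescence and bleed-through removes none of this staining.

I therefore expect your ratio to report mainly membrane distribution, probably lying near one, with deviations from tip geometry and overlapping rows. Any true tip enrichment would be strongly underestimated, and the ratio could not be converted to site density. I would switch to ATP carrying a water-soluble dye, such as sulfo-Cy3, and use only the signal displaced by excess unlabelled Mg-ATP, alongside a dye-only control.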